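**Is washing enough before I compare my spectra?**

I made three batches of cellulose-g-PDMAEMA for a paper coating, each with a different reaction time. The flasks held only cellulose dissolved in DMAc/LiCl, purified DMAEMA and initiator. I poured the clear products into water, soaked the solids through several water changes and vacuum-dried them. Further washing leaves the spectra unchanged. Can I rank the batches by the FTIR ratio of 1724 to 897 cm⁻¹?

**Best answer:** Yes, you can. That ratio becomes misleading when a divinyl crosslinker turns PDMAEMA into insoluble microgel, which is trapped as the cellulose precipitates and can supply most of the ester signal. Such mixtures need diluting with DMAc/LiCl, centrifuging and filtering before they meet water.

Your flasks contained no crosslinker, so the ungrafted polymer consists of soluble chains, and washing is the right way to remove it. Rank the batches by I(1724)/I(897) as planned. Call it a relative grafting index, since an ester band alone does not prove covalent attachment.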